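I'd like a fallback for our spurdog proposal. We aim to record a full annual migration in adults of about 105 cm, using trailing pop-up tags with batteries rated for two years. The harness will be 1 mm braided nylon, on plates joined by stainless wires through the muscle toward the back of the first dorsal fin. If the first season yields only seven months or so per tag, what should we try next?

Battery life would be most people's first guess, but a two-year rating makes it a poor one. Consider where the load ends up: strong components are passing it to something much softer than themselves. In such a joint, the soft part tends to yield gradually, and the hardware can escape unbroken.

For you, that means steel wire travelling through thin back muscle, presumably because of the tag's drag. Spurdog can lose whole harnesses this way after roughly six or seven months. Upgrading the nylon or switching tag supplier would then cost another season and leave the same gap in the migration. A recovered tag still carrying its plates would support this diagnosis.

I would try cartilage, and I'd do so from the first season. Position the plates with their front holes over the base of the first dorsal spine. Drive the front hollow needle across through the cartilage there, pass the second through muscle one hole spacing behind, then draw the wires through and secure them. This can give a full year, although experience is still limited. Because no depth has been established, first open a carcass of about 105 cm and confirm that your path clears the hard spine and the vertebral column below.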